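An assay overlooks real positives when its signal depends on an event that need not accompany them. RNA-cutting Cas13d enzymes, for example, are sometimes checked for bystander damage by looking for broken ribosomal RNA. One enzyme leaves that RNA whole while disturbing many genes, possibly because it prefers other substrates, and so passes as clean.

Similarly, drugs against Theileria, a parasite that makes white blood cells proliferate, can be screened by watching for host growth to stop. Yet a compound can reduce the parasite while the host keeps dividing, perhaps sustained by the survivors. Each screen waits for an optional consequence.

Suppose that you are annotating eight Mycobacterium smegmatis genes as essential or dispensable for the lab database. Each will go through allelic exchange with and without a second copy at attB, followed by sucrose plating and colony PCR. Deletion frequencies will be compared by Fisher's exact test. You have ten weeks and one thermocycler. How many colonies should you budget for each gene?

Before choosing a number, notice that this design also registers one property, viability, through a further event, recovery. A missing deletion is as ambiguous as intact ribosomal RNA or a dividing host cell. The mutant might rarely form, lose to its siblings or fare badly on sucrose. More colonies would sharpen the difference in recovery while leaving false "essential" entries uncorrected.

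A null can grow well even when the deletion is obtainable only in a merodiploid. Screen a few dozen colonies per strain initially, and reserve several weeks for these steps.

1. Confirm that the attB copy is the only intact one.
2. Transform with equal amounts of empty and gene-carrying attB vectors bearing a new marker.
3. Select for that marker alone, allowing time for small colonies.
4. Check loss of the resident marker, and confirm nulls by PCR and Southern blot.
5. Compare verified swaps per microgram. Enter "dispensable" for similar yields, "essentiality supported" if only the gene-carrying vector succeeds, and "undetermined" if neither does.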